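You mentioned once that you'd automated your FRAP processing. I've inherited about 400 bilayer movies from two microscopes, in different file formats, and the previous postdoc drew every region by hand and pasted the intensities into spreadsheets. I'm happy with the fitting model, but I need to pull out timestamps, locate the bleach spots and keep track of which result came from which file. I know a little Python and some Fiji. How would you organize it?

I'd write one Python pipeline that converts every movie to a common form, keeping Fiji for spot checks. Develop it on about ten movies covering both microscopes.

- Leave the raw files untouched and build a CSV manifest with one row per movie: ID, path, series number, microscope, sample and date.
- Read movies with BioIO and the appropriate format plugins, returning images, pixel size and times in seconds. Use recorded frame timestamps, since bleaching often interrupts the nominal interval. Fiji's Bio-Formats importer is a good fallback for awkward metadata.
- Find the first postbleach frame from the largest intensity drop, excluding any flash frames. Divide it by the prebleach average, smooth, threshold and take the largest dark region with scikit-image. Prefer stored bleach coordinates where available.
- Extract spot and distant reference intensities, subtract background, normalize and apply your existing fit.
- Save each curve and a results row containing the ID, fitted parameters, settings and code version.

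Have it produce one picture per movie showing the regions, fit and residuals, so you can review all 400 quickly. Log failures without stopping the batch, and put manual corrections in the manifest so they survive reruns.

Before the full run, compare about twenty results with the old spreadsheets. Check pixel sizes and radius definitions particularly, because a 10% radius error shifts the diffusion coefficient by about 20%.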